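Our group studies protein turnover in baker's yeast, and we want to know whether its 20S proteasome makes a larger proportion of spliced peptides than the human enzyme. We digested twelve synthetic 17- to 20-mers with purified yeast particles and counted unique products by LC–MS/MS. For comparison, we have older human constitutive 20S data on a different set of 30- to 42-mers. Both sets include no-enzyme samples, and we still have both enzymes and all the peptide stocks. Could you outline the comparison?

As it stands, yeast could come out ahead purely because its substrates are shorter. Although long peptides offer more fragment combinations, they mostly add ordinary cleavage products from their interiors. With constitutive proteasome, roughly one in two products retaining a substrate end is spliced, against about one in eight internal products, probably because end fragments take just one cut to make. Those levels may not carry over to yeast, so measure your own.

1. Digest a shared set of short and long stocks with both enzymes. Sample early, at around two hours, to limit re-digestion, and use identical search settings.

2. Delete identifications present without enzyme. Also examine each undigested stock for faulty chains, particularly those missing residues, and reject products with matching junctions. Once cleaved, such chains imitate splicing while passing the no-enzyme check. Retest any apparently yeast-specific product that matters on an independent synthesis.

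3. Sort unique products into terminal ones, which include the first or last substrate residue in either splice partner or in an unspliced fragment, and internal ones. Flag those that could be either.

4. For every enzyme and substrate, find T and I, the spliced fractions of the terminal and internal classes, and w, the fraction of all products that are terminal. The total spliced share is wT + (1 − w)I.

5. Compare T with T and I with I across species, resampling whole substrates for confidence intervals. A gap arising only from w does not show a greater tendency to splice.

6. Check in each species that w drops with length while T and I hold roughly steady. Otherwise, compare within length bands. Pilot any new length to obtain its w.

For protein turnover, I is the most relevant quantity. It may rest on only a third or so of your spliced identifications, so favor the long stocks. State your conclusion in terms of product diversity, since these counts do not give yields.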